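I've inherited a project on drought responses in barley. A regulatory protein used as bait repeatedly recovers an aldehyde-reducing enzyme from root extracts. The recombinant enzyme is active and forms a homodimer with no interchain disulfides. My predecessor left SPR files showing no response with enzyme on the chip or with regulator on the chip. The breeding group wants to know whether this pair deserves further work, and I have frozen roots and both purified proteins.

What form of the enzyme did the regulator meet in the roots? An extract may hold unpaired subunits, but the recombinant stock is mostly dimer. If the regulator docks where the second subunit normally sits, reversing the assay changes nothing. I need a monomer surface before I advise anyone.

I'll start by separating untreated root extract by size exclusion and tracking the enzyme by mass spectrometry. Finding some at subunit size would make the idea more plausible.

Next I'll prepare a sparse enzyme surface by mild amine coupling, so that most dimers are anchored by just one chain, and write down the immobilized level. I'll repeat the intact measurements both ways at about 0.05–25 µM, keeping acid out of the regeneration.

If they are still blank, I'll wash the enzyme surface with 10 mM glycine for 30–60 seconds and return to running buffer. I'll begin at pH 3 and approach pH 2 only if I must. The number to watch is the remaining immobilized response, which should plateau at 50%. If it stays higher, I may have surviving dimers, double anchors, or dimers that separated while coupling, and a negative would settle nothing.

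Once it halves, I'll rerun the regulator series. The ceiling for one site is the remaining response multiplied by regulator mass and divided by enzyme subunit mass.

Acid can make proteins sticky, so I need unrelated analytes over that surface and regulator over an unrelated acid-treated protein. I'll also pass enzyme peptides of 15–20 residues, from within and away from the interface, over immobilized regulator at 20 µM, then titrate.

Specific binding that rises with concentration keeps the pair alive, with the binding form noted. A verified monomer that also fails ends it. Irreversible unfolding would make the test unusable. Precedent is slim, and even a positive won't show that the subunit is natively folded or that the interaction matters in plants.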